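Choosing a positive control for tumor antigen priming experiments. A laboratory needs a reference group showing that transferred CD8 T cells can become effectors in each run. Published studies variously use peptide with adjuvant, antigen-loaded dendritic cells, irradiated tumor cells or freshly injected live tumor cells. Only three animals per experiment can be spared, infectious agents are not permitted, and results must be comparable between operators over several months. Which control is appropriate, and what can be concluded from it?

Use peptide with a defined adjuvant in three tumor-free mice. It is noninfectious, can be aliquoted from single lots and depends little on operator skill, which matters most with so few animals.

For OT-I or a similar transgenic, transfer the same batch and number of congenically marked cells as in the experimental groups, typically 100,000. The next day, give 10 to 50 µg of peptide with 50 µg each of poly(I:C) and agonist anti-CD40. Inject subcutaneously to compare draining nodes, or intraperitoneally for a splenic readout. Avoid peptide alone or in incomplete Freund's adjuvant, since either can tolerize.

Harvest with the experimental groups, ideally four to six days after priming. Restimulate for five hours with 1 µM peptide and brefeldin A, alongside unstimulated wells, and record donor cell number, IFNγ, TNF and granzyme B. Set acceptance limits from two or three pilot runs. Frozen aliquots of one responding spleen preparation, stained in each run, help distinguish assay failure from failed immunization.

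The alternatives suit different purposes:

- Antigen-loaded, matured dendritic cells are useful for bypassing host presentation, but preparations vary between batches and operators.
- Irradiated tumor cells are better for showing that tumor-derived antigen can be cross-presented, although responses are often weaker.
- Freshly injected live tumor cells are useful for comparing new and established tumors. Priming probably depends on cell death and inflammation from the injection, making them an unreliable standard. They can also overstate natural priming, since the same tumor a week later may activate T cells but yield few IFNγ producers. This varies between models, so check both timings if you use them.

A positive result shows that the transferred cells could become effectors and that the assay detected them in that run. It does not show that the tumor presents enough antigen, that tumor-bearing hosts support priming, or that a weak response reflects tolerance or exhaustion. Testing host support requires vaccinating tumor-bearing mice, and claiming cytotoxicity requires a killing assay. Treat the three animals as a pass or fail check, and regard negative experimental results as uninterpretable whenever the control fails.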